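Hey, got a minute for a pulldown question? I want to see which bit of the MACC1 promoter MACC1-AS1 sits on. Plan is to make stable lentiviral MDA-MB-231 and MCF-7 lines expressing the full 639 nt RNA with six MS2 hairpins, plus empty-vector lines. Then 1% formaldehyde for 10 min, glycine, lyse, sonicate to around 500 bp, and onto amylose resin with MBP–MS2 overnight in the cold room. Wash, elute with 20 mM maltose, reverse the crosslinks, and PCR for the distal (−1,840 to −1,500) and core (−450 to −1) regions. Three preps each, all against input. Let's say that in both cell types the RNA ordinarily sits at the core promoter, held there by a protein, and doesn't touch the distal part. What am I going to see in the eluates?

Formaldehyde fixes the RNA to its protein partner and that protein to the DNA, so when MBP–MS2 grabs the hairpins, the attached chromatin comes along and elutes with maltose. Your two regions are over 1 kb apart, so few fragments of around 500 bp will carry both.

Could overexpressing a tagged RNA create the association? That would matter if the native RNA weren't there, but in your scenario it already sits at the core. Extra copies may raise occupancy or background, but there's no particular reason they'd favour the distal region, and the hairpins usually leave the RNA's own binding sequences intact.

So in both MDA-MB-231 and MCF-7, expect a clear core promoter band from the tagged-RNA eluates, with little or no distal product. Empty-vector eluates should be blank or faint for both regions, and all inputs should give both bands. Recovery may differ between lines and preps, but the pattern should hold, placing the RNA at or close to the −450 to −1 region.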